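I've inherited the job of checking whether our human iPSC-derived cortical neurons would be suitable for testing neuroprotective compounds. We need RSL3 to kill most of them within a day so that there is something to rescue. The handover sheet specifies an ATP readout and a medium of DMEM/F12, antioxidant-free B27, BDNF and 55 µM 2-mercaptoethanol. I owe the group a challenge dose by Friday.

The mercaptoethanol bothers me. Choosing that B27 leaves this thiol in place, and it can blunt even direct GPX4 inhibition. I could end up rejecting perfectly usable neurons as resistant.

I'll exchange half the wells into medium lacking it, prepare their RSL3 in that medium too, and keep the rest on the current recipe. Both sets get a full 24-hour titration, normalized to their own vehicle wells. Provided the cells tolerate withdrawal, the curve without mercaptoethanol sets our dose. The evidence comes from mouse cultures and isn't consistent across labs, so I need this comparison in ours.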